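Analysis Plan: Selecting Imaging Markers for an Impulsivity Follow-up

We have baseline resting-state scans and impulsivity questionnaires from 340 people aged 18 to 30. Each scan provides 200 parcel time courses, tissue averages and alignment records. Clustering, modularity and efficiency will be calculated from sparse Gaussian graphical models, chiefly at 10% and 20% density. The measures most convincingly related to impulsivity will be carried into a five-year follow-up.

We will regress the global signal out of each parcel before running graphical lasso. For parcel series x and whole-brain mean g, the least-squares model is x = a + b·g + e, and e becomes the network input.

Both principal densities lie in the band, approximately 5–25%, where graphical lasso metrics track head movement. That tendency fades only at higher densities, so we could otherwise spend five years following a marker of fidgeting. Treating g as one more parcel seems sufficient because partial correlations condition on all inputs. In practice it leaves the movement associations as they were, while regression in advance weakens them. Why they differ has not been established.

Preparation will remove drift, white matter and cerebrospinal fluid averages, and 24 movement terms, comprising the six alignment parameters at the current and prior frame and their squares. Neither this nor frame censoring will be considered sufficient. We will retain a second branch without global regression, given its capacity to distort group differences.

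Within both branches, participant-specific penalties will produce matched densities from about 2% to 50%. As matching does not eliminate movement effects, every metric will be correlated with mean framewise displacement throughout that range. A paired bootstrap of participants will provide intervals for the difference between branches. These checks also test our choice, which has little independent confirmation, and will be repeated if scaling or the estimator changes. Any exploratory fit with a global node will report whether it connects to anything or alters parcel edges.

Markers will be judged using metric ~ impulsivity + mean displacement + mean connectivity, where connectivity is the individual's average correlation over all parcel pairs. We will omit edge-level adjustment, which is less effective and offers no clear additional gain. Because impulsivity may itself produce movement, the report will note that adjustment can discard real signal and that residual movement associations could have neural origins.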